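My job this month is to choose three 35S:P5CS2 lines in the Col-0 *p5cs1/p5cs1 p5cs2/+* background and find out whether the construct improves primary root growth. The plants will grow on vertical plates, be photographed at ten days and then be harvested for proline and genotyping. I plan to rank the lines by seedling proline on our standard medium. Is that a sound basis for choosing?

I need the screening measurement to reflect proline at the stage when I measure the phenotype. With this construct and background, that becomes a problem in experiments on flowers. Young plants can be rich in proline and still go on to make inflorescences with little of it. For a pollen experiment, I would keep the lines and restore floral proline with 100 mM NaCl twice a week from the start of flowering, treating the controls as well.

These plants, however, will be harvested at ten days. They will never flower, and a shortfall that would have developed weeks later cannot alter a root I have already measured. Seedling proline is exactly the quantity I care about. Adding salt would only introduce a stress that affects root growth in its own right.

I will grow wild type and the untransformed mutant beside the candidates on standard medium and assay them all at the same age. The three lines with the most seedling proline will go into the root assay, with no added salt.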